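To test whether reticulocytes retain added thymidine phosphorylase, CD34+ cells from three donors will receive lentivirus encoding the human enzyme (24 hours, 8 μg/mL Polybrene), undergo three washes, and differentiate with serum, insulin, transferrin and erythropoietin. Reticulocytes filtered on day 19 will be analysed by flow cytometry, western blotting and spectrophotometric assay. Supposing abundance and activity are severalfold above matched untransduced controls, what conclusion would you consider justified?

Besides carrying the transgene, the treated cells have encountered Polybrene and a vector preparation that might contain enzyme protein. Carryover would not cancel against untransduced controls, but three washes and extensive proliferation over the following weeks should make it negligible. Likewise, a brief early exposure is unlikely to leave endogenous enzyme elevated severalfold on day 19.

The filtered preparations could also differ in residual nucleated cells, which may contribute disproportionately to a lysate. A few percent contamination would require roughly a hundred times the control enzyme content per cell to explain the bulk result, and would not shift the main reticulocyte population in flow cytometry.

Haemoglobin absorbance may not cancel exactly if maturation differs between cultures. This could distort the activity ratio, particularly when control activity is near background, but a blank for each lysate addresses it, and it cannot explain a stronger band of the correct size.

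Agreement across the three methods would justify concluding that transduced CD34+ cells produce reticulocytes retaining added, catalytically active thymidine phosphorylase through enucleation to day 19. It would not establish what fraction of the precursors' enzyme survives, or how long it persists in circulation.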